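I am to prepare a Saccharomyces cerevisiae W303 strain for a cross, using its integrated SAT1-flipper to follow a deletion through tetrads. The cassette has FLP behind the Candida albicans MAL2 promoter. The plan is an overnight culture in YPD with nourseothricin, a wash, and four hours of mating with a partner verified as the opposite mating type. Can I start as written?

Incompatible partners would be the first worry in any cross, but the mating types are verified.

What bothers me is that my marker survives only while the enzyme that removes it stays repressed. Repression usually leaves a little activity, and a little is plenty when the result is irreversible. I remember that retinas bathed in the standard synaptic blockers can still signal darkness, probably because some receptors escape the drugs.

Glucose is my blocker, and this promoter is known to leak past it in S. cerevisiae. FLP probably keeps producing cells that the drug then stops. I could have too few cells to mate, and wrongly decide that the deletion makes them sick. Leaving out the drug risks crossing cells that have lost the marker.

The practical fact, which I couldn't have deduced, is that these strains grow poorly in nourseothricin broth but propagate on selective agar. So I'll drop the overnight culture. I'll streak on YPD with 10 or 75 µg/mL nourseothricin, using a dose that stops the unmarked parent, and allow two to three days at 30 °C. Then I'll grow a fresh selective patch and take cells directly from it for mating on plain YPD, but I'll score the deletion in the tetrads by PCR, since the marker could still be lost during mating, sporulation or germination.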